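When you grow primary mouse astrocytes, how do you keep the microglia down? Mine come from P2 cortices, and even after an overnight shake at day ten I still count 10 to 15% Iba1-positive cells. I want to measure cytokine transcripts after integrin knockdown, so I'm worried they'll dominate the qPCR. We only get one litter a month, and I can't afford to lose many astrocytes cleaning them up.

I'd add a CSF1R inhibitor, since microglia depend on that receptor and astrocytes are largely spared. Once cultures are nearly confluent, give PLX5622 for about seven days, refreshing it every two to three days. Try 1, 5 and 10 µM against DMSO in a few wells, and wash it out two to three days before knockdown. Aim for under 1% Iba1-positive cells, because your current level could easily dominate Tnf and Il1b.

If that falls short, there are good alternatives:

- Leucine methyl ester works faster. Use 50 mM at pH 7.4 for 60 minutes on fully confluent cultures and wash well, testing one well first for toxicity.
- CD11b magnetic beads at passage avoid drug exposure. Keep the flow-through and rinse the column thoroughly to recover astrocytes.
- Ara-C at 8 to 10 µM for about five days limits microglial regrowth. Start only at confluence, as it also kills dividing astrocytes.

I wouldn't shake harder, since that costs astrocytes and misses microglia beneath the monolayer.

Run Aif1 and Itgam alongside the cytokines in every sample. Integrin knockdown may detach astrocytes and enrich the remaining microglia, mimicking cytokine induction. To stretch each litter, pilot the cleanup on your current cultures and freeze spare cells at first passage.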